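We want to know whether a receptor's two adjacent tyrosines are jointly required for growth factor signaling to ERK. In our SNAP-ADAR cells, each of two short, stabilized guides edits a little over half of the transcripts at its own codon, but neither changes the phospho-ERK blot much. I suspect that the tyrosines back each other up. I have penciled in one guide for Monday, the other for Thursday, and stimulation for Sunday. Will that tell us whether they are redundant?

That schedule could give you a false negative, because Monday's editing will fade after about three days in rapidly dividing cells. You probably gain nothing by separating the guides. Although they overlap, each appears to vacate the transcript once its edit is made.

Transfect both in one mix on Monday at their validated doses, repeat at 48 hours, and stimulate at about 72 hours. This timing comes from single-guide use, so adjust it to your receptor's turnover.

Support for combining overlapping guides is still modest. Include each guide with a non-overlapping, enzyme-recruiting partner at matched total dose. Block leftover guides with complementary DNA before reverse transcription, and compare G/(A+G) at both sites. Reconsider delivery in one mix only if the overlapping pair specifically underperforms.

Before interpreting the blot, remember that yields p and q allow a doubly edited fraction anywhere from max(0, p+q−1) to min(p, q). Sequence individual amplicons to measure it. A signaling loss seen only with both guides supports redundancy, whereas unchanged signaling says little if many receptors retain a tyrosine.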